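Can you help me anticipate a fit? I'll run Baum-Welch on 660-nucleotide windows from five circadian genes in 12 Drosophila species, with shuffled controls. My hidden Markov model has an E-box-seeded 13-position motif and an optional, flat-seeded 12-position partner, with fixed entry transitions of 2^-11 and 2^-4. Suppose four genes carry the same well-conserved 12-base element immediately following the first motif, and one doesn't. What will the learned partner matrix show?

You would expect the partner matrix to recover the shared 12-base element. The E-box seed anchors the first motif, so even a flat partner collects counts from the correct downstream positions. With about 48 of 60 windows carrying the element, early updates favour its bases and later ones sharpen them.

Could the fixed transitions dictate that result instead? They charge 11 bits for entering the first motif and about 4 more for its partner, which would matter if the matches were marginal. But a well-conserved 12-mer earns roughly 15–24 bits against background, easily paying its own cost and helping to pay for the first motif. Changing either probability severalfold shifts scores by only a couple of bits, and neither specifies which bases are learned. The fifth gene can bypass the optional partner, so it contributes little dilution.

The straightforward expectation holds: the matrix will show a sharp consensus matching the four genes' element, with low partner occupancy in the fifth gene and no comparably supported pattern in the shuffles.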